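Reading too quickly, I'd have called polycystin-2 a dead channel. Frog eggs injected with its mRNA give no detectable current after the customary few days. Yet with plenty of mRNA and a week's incubation the current is there, possibly because the protein is slow to build up at the surface.

My other reading was on blood-brain barrier models. Many grown from human stem cells seal in two days, so mouse stem-cell layers tested on that timetable seem hopelessly leaky. They need about a week, for reasons unknown. I see no shared mechanism, but both times a date borrowed from something quicker turns lateness into apparent inability. Now for my own job.

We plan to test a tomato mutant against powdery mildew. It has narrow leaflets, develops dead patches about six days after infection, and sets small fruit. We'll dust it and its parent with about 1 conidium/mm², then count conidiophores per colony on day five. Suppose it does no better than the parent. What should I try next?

Day five is my borrowed date, and any resistance accompanying the patches corresponds to the late current or the late seal. Mildew needs living cells, so their death probably curbs it, but I'd be counting before they died. I could shelve a resistant line as susceptible.

Waiting may be only part of the remedy, because my inoculum also provokes the response. In Arabidopsis, heavy inoculation can bring earlier, larger lesions, and a dense, late assay can reveal resistance that a sparse, early one misses. For tomato that is only a suspicion.

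So I'll inoculate both genotypes together at about 100 conidia/mm², checking deposition on agar-coated coverslips. I'll aim for day seven, shifting the harvest if necessary to three days after lesions appear. Colonies will have merged, so I'll count conidiophores per mm² of leaf, including dead and empty fields. A sparse set will run alongside to test for earlier resistance.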